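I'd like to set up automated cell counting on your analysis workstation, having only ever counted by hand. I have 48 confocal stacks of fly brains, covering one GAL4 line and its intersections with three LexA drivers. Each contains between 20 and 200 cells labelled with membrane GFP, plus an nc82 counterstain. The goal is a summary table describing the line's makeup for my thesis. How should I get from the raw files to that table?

I'd use Fiji to prepare the stacks, Cellpose to segment them in 3D, and napari to correct the results. Membrane GFP makes hollow rings that simple thresholding and spot detection tend to split or merge. All three are free, though Imaris is convenient if it's already installed.

Import through Bio-Formats, check the voxel sizes, and save the GFP channel as TIFFs cropped around the somata. Use nc82 only to identify regions. Then hand-count eight stacks, two per genotype, spanning sparse and crowded examples.

Tune Cellpose on four, supplying the measured soma diameter in pixels (usually equivalent to 3 to 6 µm) and the ratio of z-step to pixel size. Test on the other four, aiming for agreement within about 10% and checking overlays, since misses and duplicates can cancel. Freeze the settings, run all 48, and correct each blind to genotype. If tuning takes more than two days, finish in Fiji's Cell Counter, which is reasonable at this scale.

Export one row per brain, then summarise each genotype by number of brains, mean count and standard deviation. Save the software version and settings for your methods section.

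Leave out percentages of the parent and any remainder, because flip-out intersections use a different reporter and can label cells outside the parent pattern. LexA drivers can also overlap or miss cells, so even a matching total doesn't prove they're subsets. For percentages, co-label the parent line for each class by antibody or in situ hybridisation, and score the fraction of GFP cells positive in each brain.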